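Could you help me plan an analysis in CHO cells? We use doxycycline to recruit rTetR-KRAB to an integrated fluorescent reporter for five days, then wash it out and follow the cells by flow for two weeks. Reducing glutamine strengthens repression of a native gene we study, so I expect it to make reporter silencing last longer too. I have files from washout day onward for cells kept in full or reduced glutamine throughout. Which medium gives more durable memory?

The share of dark cells after washout depends on how well they were silenced beforehand as well as how well they maintained it. Your native gene cannot vouch for that starting point. In fission yeast, limited evidence indicates that low glucose increases spreading at a native boundary while weakening silencing of a tethered reporter. Whether glutamine does anything similar in CHO cells is something you must check.

Start with the washout-day files. Set an off threshold at the 99th percentile of reporter-free cells, then overlay the full distributions from both media alongside never-recruited controls.

If silencing is comparable, divide each later off fraction by its washout-day value. Plot this against population doublings as well as days, because slower growth can prolong apparent silence.

If reduced glutamine shifts the baseline, report altered initial silencing and leave durability open. That ratio would compare cells with potentially different chromatin.

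Should a distinct dark population exist, you could repeat the experiment, sort it before washout, check H3K9 methylation by ChIP, and follow it with and without doxycycline. Your conclusion would cover only that subset.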